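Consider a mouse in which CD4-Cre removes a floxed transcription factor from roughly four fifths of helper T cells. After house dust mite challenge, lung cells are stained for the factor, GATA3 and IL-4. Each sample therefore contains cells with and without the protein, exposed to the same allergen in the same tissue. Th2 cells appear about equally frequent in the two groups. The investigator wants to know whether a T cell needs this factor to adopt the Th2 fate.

Most people would first compare the two groups and declare the factor dispensable. However, Th2 cells make the IL-4 that drives their own differentiation. When the majority cannot supply it, the undeleted minority may fail too. Check that minority against separate, equally challenged control mice. If it is impaired, the similarity is inconclusive.

Decide the matter with mixed bone marrow chimeras.

1. Reconstitute irradiated CD45.1 hosts with equal amounts of CD45.1/CD45.2 control and CD45.2 mutant marrow. The expected gene-sufficient fraction is 1 − md, where m is the mutant share and d is deletion efficiency. Here it rises from 20% to 60%.
2. Wait at least eight weeks, then challenge.
3. Gate live single CD4+ T cells by donor, excluding host cells and protein-positive mutant cells.
4. Confirm that control donor cells respond robustly, ideally against control-only chimeras. Otherwise, lower m.
5. Compare GATA3+ IL-4+ frequencies between donors with a paired test.

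Mutant failure beside responding controls shows an intrinsic defect. Normal responses from both suggest an environmental cause, while poor responses from both leave the question open.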